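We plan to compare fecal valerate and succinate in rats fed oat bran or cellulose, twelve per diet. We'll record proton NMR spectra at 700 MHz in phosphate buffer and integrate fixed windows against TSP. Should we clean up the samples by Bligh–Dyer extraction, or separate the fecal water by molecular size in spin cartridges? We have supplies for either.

Your choice matters because you will be crediting everything within a stretch of spectrum to one compound. Whenever other material responds in that stretch, its signal joins the total, and its share can change with every specimen. Microscopists meet this in the springs of jumping insects, where the elastic protein resilin glows blue, but so does the surrounding cuticle. Counting everything blue tends to exaggerate the resilin.

Your counterpart to cuticle is probably leftover macromolecules, whose wide signals run beneath the metabolite peaks. Each integral gains the background's mean height times the window's width. Weak peaks suffer most, and a diet that leaves more background could seem to yield more valerate.

Take the second route. Bligh–Dyer extracts can retain broad, variable background at 1–5 ppm even when TSP and metabolite lines are sharp. Choose 3 kDa ultrafilters, rinse them ten times to remove glycerol, and spin the fecal water at 14,000 × g for 30 minutes at 4 °C. Prepare both groups this way, and before integrating, overlay the spectra at equal scale to confirm that their baselines run together.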